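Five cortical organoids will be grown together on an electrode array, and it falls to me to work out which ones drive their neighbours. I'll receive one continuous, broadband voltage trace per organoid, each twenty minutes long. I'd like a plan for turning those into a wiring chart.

These tissues could interact nonlinearly. In five-channel simulations, a driver with two quadratic outputs makes partial directed coherence (PDC) draw many false links that survive phase-shuffled testing. Partial mutual information on mixed embedding (PMIME) remains close to correct.

I'll run nearest-neighbour PMIME over 5 lags, more if delays demand, accept nonzero scores, and compare with PDC. Experience varies by lab, so I'll score both on organoid-like simulations with and without quadratic links. Provided PMIME passes and coupling isn't restricted to frequency bands, I'll build the chart from it.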